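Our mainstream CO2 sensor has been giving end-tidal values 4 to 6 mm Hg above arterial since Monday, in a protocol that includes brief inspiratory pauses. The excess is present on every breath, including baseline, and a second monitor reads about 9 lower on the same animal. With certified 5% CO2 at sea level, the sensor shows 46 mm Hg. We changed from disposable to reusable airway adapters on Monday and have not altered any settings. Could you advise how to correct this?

The sensor most likely needs zeroing with the reusable adapter, whose windows differ optically from the disposable ones. At sea level, 5% CO2 should read about 38 mm Hg, so yours is 8 too high. That closely matches the disagreement with your second monitor and would put true end-tidal a normal few mm Hg below arterial. The pauses cannot explain an error in test gas.

1. Confirm that the adapter is approved for this sensor and is the right size. Its windows should be clean, dry and unscratched, and it should click fully into place.
2. Select the reusable adapter type if your monitor has that setting.
3. Let the sensor warm up fully, then run the zero or adapter calibration with the adapter fitted, in room air and away from anyone's breath.
4. Check that the barometric pressure and the oxygen and nitrous oxide compensation match the gas being measured. Remember to change the compensation between test gas and animal.
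5. Repeat the 5% check with the outlet open to air, expecting 38 within about 2 mm Hg. Use the test gas mode if there is one, since some monitors apply a humidity or temperature correction.

The quickest way to isolate the cause is to test a disposable and a reusable adapter on the same gas, zeroing for each. If only the reusable one reads high, try another, as cleaning can leave a film or damage the windows. If both read high, the sensor needs a span calibration or service. Until it passes, use the second monitor after checking it against the same gas, or return to disposables if they read correctly.

Flag all readings since Monday, and record the present response to CO2-free gas and 5% CO2 before adjusting anything. I wouldn't simply subtract 8, because the error may vary with concentration. From now on, zero at every adapter change and do a gas check each study day.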